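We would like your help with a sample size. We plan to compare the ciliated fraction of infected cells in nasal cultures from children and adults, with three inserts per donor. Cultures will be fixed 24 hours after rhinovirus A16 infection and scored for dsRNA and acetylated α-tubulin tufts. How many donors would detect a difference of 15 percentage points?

Before calculating, I'd examine the outcome, which identifies cells by something the experiment might alter. When harm suppresses an identifying signal, the worst-hit cells leave their category, and replication cannot put them back. A similar pattern, of unknown cause, appears in the brain's immune cells after developmental loss of an actin regulator: a strongly altered subset loses much of the surface marker used to collect it.

If your virus disrupts tufts, both fractions will read low. If it does so more in one age group, a difference in damage will pass for a difference in cell preference.

With rhinovirus C, ciliated cells can lose apical acetylated α-tubulin by 12 hours while remaining positive for the lineage factor FOXJ1. Even there, labs report mixed results, and for A16 at 24 hours it is only a suspicion. Pilot both age groups with matched mocks, staining both markers. Look for an excess of tuftless FOXJ1-positive cells among infected cells, and for tufted cells lacking FOXJ1, which would question its stability. If FOXJ1 holds, use it for identity, report tufts separately, and send me the between-donor variation in that fraction for the calculation.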